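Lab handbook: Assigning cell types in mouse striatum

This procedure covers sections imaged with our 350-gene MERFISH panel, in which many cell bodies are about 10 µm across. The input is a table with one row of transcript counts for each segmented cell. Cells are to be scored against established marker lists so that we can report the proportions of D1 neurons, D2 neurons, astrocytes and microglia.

Proportions calculated after hastily pooling these data into 40 µm squares would describe mixtures of neighbors, when we want counts of cells. Wider squares are useful for independent component analysis of gridded mouse brain data from a few hundred genes, where a 10 µm grid can spend many components on lone genes. Here the rows are segmented cells and the signatures are supplied in advance. Nothing is gridded or decomposed, so the ordinary procedure applies.

1. Inspect outlines over the stain images, because merged or split cells distort the counts.
2. Exclude cells with very few transcripts or implausible sizes, because they cannot be labeled reliably.
3. Normalize the counts, so that large cells do not score highly simply by holding more RNA.
4. Score each cell against several markers per type, since any one transcript can be missed.
5. Leave cells with conflicting scores unassigned, because they may include a neighbor's RNA.
6. Plot the labels to catch anatomically implausible assignments, then report the proportions at single-cell resolution.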